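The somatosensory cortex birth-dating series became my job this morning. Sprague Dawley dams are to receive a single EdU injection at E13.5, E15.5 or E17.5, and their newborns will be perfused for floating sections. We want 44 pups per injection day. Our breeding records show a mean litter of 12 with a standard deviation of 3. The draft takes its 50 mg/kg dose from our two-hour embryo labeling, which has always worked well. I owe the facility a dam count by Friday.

What stands out is that our dose has only ever had to be tolerated for two hours, and these embryos must live for days. EdU damages cells over subsequent divisions, and a single dose above roughly 25 mg/kg can leave fewer pups at birth. Our untreated records could therefore overstate the yield. I cannot assume the E17.5 group is protected by being injected late.

The most useful change is to drop to 25 mg/kg, timing injections from the sperm-positive day as E0.5. Litters are little affected between 10 and 25 mg/kg, and neurons remain easy to see.

If staining is faint, I will work on detection first. I will freshly mix PBS, 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide, in that order, and apply it to permeabilized 50 µm sections for 30 minutes, after any in situ hybridization.

My expected litter is m = L × r, the untreated mean times the fraction retained. With r near one, m is 12. For roughly 95% assurance, I need the smallest n with n × m − 1.645 × 3 × √n ≥ 44. Four dams give about 38 and five give about 49, so I will request five pregnant dams per day, or fifteen independent litters. Hypothetically, losing a quarter of the pups would mean seven per day, and losing half would mean ten. Any higher dose would need a pilot to measure r, with lost litters entered as zero.

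Because the threshold is poorly defined, I will stagger deliveries, compare the first live births with our records, and check that E13.5 marks deep layers and E17.5 marks upper ones. Small litters with strong signal would send me toward 10 mg/kg. Full litters will not prove the neurons are unharmed, and this reasoning covers only single injections in rats assessed at birth.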